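A positive binding test suggests that a mutated fragment of the cell protein Alix grips its partner Gag normally. It can be wrong: the fragment has two contacts, and one holds when the other breaks.

Similarly, blocking nitric oxide scarcely relieves the suppression of cultured T cells by certain adjuvants, because prostaglandin E2 goes on suppressing them. Each test hides a real loss behind a second contributor.

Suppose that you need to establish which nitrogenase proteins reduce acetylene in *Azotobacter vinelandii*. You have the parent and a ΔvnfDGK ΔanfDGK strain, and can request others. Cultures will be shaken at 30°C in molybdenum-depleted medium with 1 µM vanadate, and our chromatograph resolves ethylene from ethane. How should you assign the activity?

Gas totals, like binding or suppression, can persist through whichever contributor is left. Here the counterpart of the second contact, or the prostaglandin, is probably NifDK, which accumulates in the mutant and plausibly accepts vanadium cofactor. The deleted enzymes could consequently seem irrelevant, or still present.

Limited evidence says to expect parental ethylene output from the mutant, with the same 0.6% ethane. Ethane alone cannot implicate alternative nitrogenase proteins, so proceed as follows.

1. Take background from cell-free vials, and include molybdenum-replete cultures.
2. Add a ΔnifDK strain, expecting similar ethylene and about 1.2% ethane. A strain lacking all three enzymes should be inactive.
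3. Check by ICP-MS that cellular molybdenum is below 0.7 pmol per mL at OD600 1.
4. Confirm deletions by PCR, and immunoblot every strain for NifDK, VnfK and VnfG.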